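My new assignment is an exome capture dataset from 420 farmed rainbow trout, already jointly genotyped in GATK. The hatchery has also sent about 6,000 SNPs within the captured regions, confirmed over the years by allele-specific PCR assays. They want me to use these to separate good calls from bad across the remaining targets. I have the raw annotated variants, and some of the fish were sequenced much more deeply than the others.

Before training anything, I must hard-filter the confirmed SNPs on their annotations in our capture calls. I will extract their records and drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3, plotting the distributions to check those limits and counting the sites left.

It is tempting to trust the entire list, but PCR confirmation tells me little about how captured reads behave. Trout have many duplicated genes, so a real variant may sit among ambiguously mapped reads. VariantRecalibrator would learn that pattern as acceptable. Worse, asking for 99.9% sensitivity would push the threshold down to rescue those markers, letting in artifacts that resemble them.

The cleaned list will therefore serve as both training and truth, while the input callset stays raw. I will leave DP out of the model because capture depth varies so much between targets.

I cannot assume how much this will help in trout. I will check population clusters and linkage disequilibrium decay against strict calls from the deeply sequenced fish, and tighten the tranche if clusters smear or decay is too fast.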